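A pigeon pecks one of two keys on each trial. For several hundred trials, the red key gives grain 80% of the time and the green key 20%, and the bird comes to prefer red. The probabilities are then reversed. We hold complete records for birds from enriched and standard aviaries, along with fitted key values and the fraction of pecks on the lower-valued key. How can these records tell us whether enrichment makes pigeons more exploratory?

Suppose each peck leaves two memories. The chosen key's value moves towards the reward r, following Q ← Q + α(r − Q). Each key also has a trace of being chosen, which starts at zero and follows H ← H + η(c − H), with c = 1 if pecked and 0 otherwise. Call the bird's pre-reversal favourite old, and take differences as old minus new. Combining the memories gives

P(old) = logistic(βΔQ + κΔH).

Lowering β weakens the control of value over choice, adding randomness. Raising κ strengthens habit.

After reversal, ΔQ soon turns negative. With a small η, however, ΔH stays positive, and every further peck on old sustains it. The chance of a lower-value peck is now

logistic(−β|ΔQ| + κΔH).

This rises if β falls or if κ rises. Stronger habit alone can thus increase the apparent exploration. Waiting for the values to cross cannot help, since this expression already assumes they have, and ΔH may stay positive for dozens more trials.

The analysis follows from the signs.

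1. On the pre-reversal plateau, both differences are positive, so a lower-value peck has probability logistic(−βΔQ − κΔH). Randomness raises this, whereas habit cannot. Compare the groups here first.

2. After reversal, habit pushes only towards old. Using pre-choice values, calculate the share of old pecks when ΔQ < 0 and of new pecks when ΔQ > 0, stating both denominators. An excess only in the first suggests habit or slow relearning. The second rests on few trials and can reflect fast relearning.

3. The two memories agree in one phase and conflict in the other, so fit the entire record. Leave η free, since η = 1 remembers just one peck. Cross-validate hierarchical models with housing effects on β, κ or learning rates.

4. Algebra does not establish that this works on finite data. Simulate your schedule with groups differing in κ alone, then β alone, and repeat the analysis. If it confuses them, report a "lower-value choice rate" with both possible causes.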